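What kills an animal needn't erase what I want to detect. I've been reading about nematodes plunged briefly into water at 95°C. Their gut's natural fluorescence nearly vanishes, by an unknown mechanism, while membrane-anchored fluorescent proteins generally keep shining. Soluble ones preserve poorly, so each signal needs its own test.

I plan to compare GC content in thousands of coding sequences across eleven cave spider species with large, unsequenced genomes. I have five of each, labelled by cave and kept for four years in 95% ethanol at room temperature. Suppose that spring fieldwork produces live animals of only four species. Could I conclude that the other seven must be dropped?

I'd be ruling samples out on their history alone, which underestimates them whenever a sturdy remnant is enough. My ethanol matches the hot water, and RNA fragments match the lingering fluorescence. I could lose seven species for nothing. Anchoring isn't the explanation here, though; dehydration probably is.

So no. Spiders can still yield thousands of shared genes from RNA after years in 95% ethanol. Before travelling, I'll save vouchers, grind a few whole animals over liquid nitrogen, and extract each in 900 µl of TRIzol with 8 µl of glycogen. Then I'll sequence amplified cDNA and see whether recovery of conserved benchmark genes approaches 90%.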